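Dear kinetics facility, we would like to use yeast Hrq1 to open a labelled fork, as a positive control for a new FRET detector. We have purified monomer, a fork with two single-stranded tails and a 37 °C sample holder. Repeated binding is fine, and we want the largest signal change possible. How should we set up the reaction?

Dear colleague, you will have to withhold one ingredient to start the reaction, which leaves the enzyme standing with the others. That choice looks arbitrary, but an enzyme's surroundings beforehand can influence how much product it makes afterwards.

Most helicase protocols withhold ATP. With Hrq1, that could cost you half your signal, and you might blame reannealing or the detector. A fork that plateaus near 30% that way can reach about 70% when the enzyme meets ATP first. Nobody has established why, and it holds for purified monomer too.

Please try both orders on your fork. Incubate Hrq1 with ATP and magnesium for five minutes at 37 °C and start with DNA. Separately, incubate it equally long with DNA and start with ATP. Finish both at 100 nM enzyme, 2 nM fork, 2 mM ATP and 10 mM magnesium. Adopt whichever plateaus higher, which we expect to be ATP first.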